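A low pollutant reading might be taken to mean clean milk. Yet if fluorinated pollutants are captured on amine-coated particles and then washed with acetone, they may already have left in the wash. Acetone releases them, probably by disrupting hydrophobic attraction.

Similarly, a scarcity of tiny microbes on a seawater filter need not mean scarcity in the sea, since many pass through its pores. Each preparation loses material according to a property of the target itself.

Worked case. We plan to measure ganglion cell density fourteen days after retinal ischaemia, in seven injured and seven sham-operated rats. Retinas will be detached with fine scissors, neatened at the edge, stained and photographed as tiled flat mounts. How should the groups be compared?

Neatening is also a selective loss, and such losses leave a remainder unlike the whole. The offcuts take the place of the wash and the escaped microbes. Their particular property is low density, about 500 cells/mm² against 1,500–3,000 farther inward. If injured retinas shed more edge, their average will be flattered and the damage underestimated.

Because missing periphery raises whole-mount density and lowers the total, define the measured region by anatomy. Notch the superior pole during dissection. Outline each image, close its relief cuts computationally, and superimpose the fourteen masks at the optic disc. For each rat, divide the cells within their intersection by its area. Report both this and whole-mount density, noting that the common region excludes the far periphery.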